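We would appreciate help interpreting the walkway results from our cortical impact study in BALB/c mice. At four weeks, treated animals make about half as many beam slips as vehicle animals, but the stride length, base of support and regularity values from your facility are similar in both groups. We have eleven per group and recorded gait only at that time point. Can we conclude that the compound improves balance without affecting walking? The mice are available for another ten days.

Not yet. Your data support fewer beam slips with treatment, assuming that difference holds statistically, and no detected difference in three gait measures at four weeks. The likeliest explanation is that there was little gait deficit left to treat. Walkway abnormalities after cortical impact are often small or resolved by then, while a narrow beam still exposes problems. Slips also reflect paw placement and limb sensation, so they aren't specific to balance.

The quickest check is to compare vehicle animals with shams. If their gait is similar, these measures had no room to show a benefit. If vehicle animals are impaired and treated animals equally so, a selective benefit becomes more plausible. Without shams, uninjured BALB/c mice matched for age and sex are a useful, though weaker, reference.

It is also possible that these measures missed a one-sided deficit. The existing recordings can be reanalyzed for contralateral versus ipsilateral print area, stance time and swing speed, accounting for walking speed and body weight. Finally, eleven per group reliably detects only large differences, about 1.25 standard deviations, so look at the confidence intervals to see how much of an effect remains possible.

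I would use the ten days to repeat both tests alongside uninjured controls, if your protocol allows. Allow two or three days for habituation, since BALB/c mice often hesitate, then collect at least three uninterrupted walkway runs each. Score beam videos blind, recording slips per step for each limb and crossing time, because a compound that changes anxiety or activity can change slips too. Add a grid walk or irregular ladder, where fewer contralateral faults would point toward better paw placement. Choose the comparisons beforehand, and collect the brains for lesion volume afterward.

If further testing isn't possible, you could write: "Treatment reduced beam foot slips at four weeks, with no detectable difference from vehicle in stride length, base of support or regularity index."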